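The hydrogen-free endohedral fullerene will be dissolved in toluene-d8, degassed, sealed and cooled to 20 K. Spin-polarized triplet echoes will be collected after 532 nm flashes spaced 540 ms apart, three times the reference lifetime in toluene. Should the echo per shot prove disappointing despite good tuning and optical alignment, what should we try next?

This timing assumes that a very slow decay is indifferent to its medium. Yet rates from all routes add, and where the total is a few per second, a minor route through the medium matters.

Here the medium has been deuterated. You expect 5% of triplets to outlast the interval, but about 10% may do so. These thermalized survivors leave fewer molecules to polarize afresh, which could explain a shortfall of several percent, though a much weaker echo would need another cause.

Deuterating just the solvent can extend even a hydrogen-free triplet's lifetime by about a third, probably through reduced vibrational quenching. Test the timing next.

1. Assume 235 to 250 ms, and slow the laser to 0.4 Hz.
2. Record echoes at delays up to 1.5 s.
3. Fit the slow absorptive decay apart from the early polarization loss.
4. Space flashes five fitted lifetimes apart.
5. Verify that doubling the spacing leaves the echo per shot unchanged.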